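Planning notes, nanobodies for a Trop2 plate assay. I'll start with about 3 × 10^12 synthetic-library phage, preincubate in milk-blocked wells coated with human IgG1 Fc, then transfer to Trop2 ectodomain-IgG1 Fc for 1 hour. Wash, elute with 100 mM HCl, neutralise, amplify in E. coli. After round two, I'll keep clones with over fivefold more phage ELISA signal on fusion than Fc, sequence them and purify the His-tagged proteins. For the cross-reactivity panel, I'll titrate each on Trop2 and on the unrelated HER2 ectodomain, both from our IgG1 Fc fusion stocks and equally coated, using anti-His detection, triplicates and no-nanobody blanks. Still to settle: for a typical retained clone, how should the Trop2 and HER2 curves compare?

A typical retained clone should give a rising, concentration-dependent curve on Trop2, levelling off if the titration goes high enough, while HER2 stays near the no-nanobody blank.

The thing that could undo this is the shared IgG1 Fc. An Fc binder would give similar curves on both fusions and look like HER2 cross-reactivity. Preincubation won't remove every such phage, so some may survive two rounds. To reach the panel, though, a clone must also give over fivefold more signal on the fusion than on Fc alone. An ordinary Fc binder would light up both wells and be discarded, as would a milk or plastic binder. An occasional clone could recognise a shared linker or turn sticky at the highest concentrations, but that should be the exception after this screen.

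The Fc is therefore covered, and the existing fusion stocks are suitable. I'll plot blank-subtracted triplicate means and fit an apparent EC50 wherever Trop2 reaches a plateau. The expectation holds: clear, titratable Trop2 binding and an essentially flat HER2 curve.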